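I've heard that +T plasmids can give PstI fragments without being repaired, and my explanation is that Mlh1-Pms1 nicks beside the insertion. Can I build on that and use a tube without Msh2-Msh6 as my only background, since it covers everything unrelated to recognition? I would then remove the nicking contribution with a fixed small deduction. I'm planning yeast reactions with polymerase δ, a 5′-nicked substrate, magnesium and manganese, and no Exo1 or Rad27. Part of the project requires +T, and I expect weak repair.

Such fragments arise because PstI nicks the insertion-free strand of an unrepaired +T site, and most nicks within five nucleotides on the other strand then allow a double-strand break. Mlh1-Pms1 is the likely source of those nicks, but stray nicks from your DNA or protein preparations could contribute. Measure the background and test its source, because a fixed deduction would be a guess. Omitting Msh2-Msh6 disables nicking, so that tube cannot measure it.

1. Use a CC mispair wherever the project allows. Unrepaired, nicked CC is cleaved only weakly.

2. Pair each complete reaction with one lacking only polymerase. This is the most important step. Retain the substrate, Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA, nucleotides and both metals.

3. Treat 100 ng of DNA with your linearizing enzyme and 2 units of PstI at 37 °C for one hour. Calculate percent cleaved as 100 × fragments / (fragments + full-length linear DNA).

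4. If the no-polymerase tube gives fragments, repeat it with endonuclease-dead Mlh1-Pms1. Losing the fragments supports your explanation. If they persist, examine the substrate, the digest and protein purity.

5. Where you need +T and the background depends on Mlh1-Pms1, try subtracting the no-polymerase value first. This may overcorrect, since polymerase may truly repair some of those molecules. A clean control calls for no such correction.

6. Do not subtract the value obtained without Msh2-Msh6. Polymerase δ can restore the site by strand displacement, which yeast Msh2-Msh6 suppresses, so that tube can overstate background. Test mispair dependence with Msh2-Msh6(F337A), which is defective in mispair binding but still suppresses displacement. Suppression is established on 5′-nicked CC, so anchor this comparison on that substrate.

Base the plan on the complete, no-polymerase and F337A reactions, and publish their raw values alongside any corrected figure.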